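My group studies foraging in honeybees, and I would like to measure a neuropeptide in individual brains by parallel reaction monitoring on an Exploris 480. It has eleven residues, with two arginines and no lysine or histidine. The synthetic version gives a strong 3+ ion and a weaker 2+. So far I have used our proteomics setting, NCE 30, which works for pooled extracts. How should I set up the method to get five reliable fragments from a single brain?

Keep the 3+ as a candidate and try it at roughly half your present energy. What matters is whether charge exceeds the combined number of arginines, lysines and histidines. Your 2+ has an arginine for each proton, so 26 to 30 is a sensible start. The 3+ has one proton left over, which probably promotes cleavage, and its optimum may lie some ten units lower, in the mid-teens.

A cautious reduction to the low twenties could miss much of the benefit. Low energy can yield five abundant, specific fragments while some precursor is still intact, and pushing harder can cost you the longest ones.

That estimate rests on limited evidence from HLA-type peptides, so check it with your standard. For both charges, cover NCE 4 to 42 in increments of 2 by infusion, with five scans each in random order. Remove precursor-derived ions and fragments under three residues, then average. Choose the setting giving the greatest absolute signal for the fifth-ranked fragment, with weaker signal above and below it. Finally, confirm the dominant charge by LC-MS in spiked brain extract and save reference spectra at its chosen energy.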